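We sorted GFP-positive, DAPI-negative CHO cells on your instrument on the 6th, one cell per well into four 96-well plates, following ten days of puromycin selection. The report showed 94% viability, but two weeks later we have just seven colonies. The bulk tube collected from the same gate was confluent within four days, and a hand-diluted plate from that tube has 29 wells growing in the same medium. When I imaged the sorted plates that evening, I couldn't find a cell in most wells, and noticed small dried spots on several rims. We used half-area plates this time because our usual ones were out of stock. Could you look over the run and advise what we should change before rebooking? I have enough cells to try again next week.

Most likely the droplets missed the wells. Half-area wells are a smaller target, and the rim spots and empty wells point to misalignment. Your bulk tube and hand dilution show that the cells and medium are fine. The run record still needs checking for plate definition, sort mode and stream drift.

Please rebook with standard plates if possible, or bring a spare half-area plate for calibration. Ask for test drops on the lid over the corner and centre wells, then confirm they land inside. Use single-cell mode and prefill with 100 to 150 µL medium (75 to 100 µL for half-area).

Spin the first plate briefly and check for cells before continuing. If centred drops still leave wells empty, the drop delay needs rechecking. Meanwhile, keep your 29 wells as backups, although their clonality is unconfirmed.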